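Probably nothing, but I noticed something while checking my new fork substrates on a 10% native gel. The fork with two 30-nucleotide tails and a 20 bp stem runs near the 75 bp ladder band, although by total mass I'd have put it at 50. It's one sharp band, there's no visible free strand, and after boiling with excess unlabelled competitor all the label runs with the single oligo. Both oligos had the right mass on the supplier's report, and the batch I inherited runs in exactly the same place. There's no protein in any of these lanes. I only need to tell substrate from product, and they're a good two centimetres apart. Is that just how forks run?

Yes, that's just how forks run. Native gel mobility depends on shape as well as size, and the splayed arms slow a fork relative to a linear duplex of the same mass, so an apparent 75 bp is unremarkable.

One sharp band, the expected product after boiling and agreement with the inherited batch are good evidence that it has annealed properly. Two centimetres is ample separation, so go ahead with your assays, using intact and boiled fork as the markers on each gel.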